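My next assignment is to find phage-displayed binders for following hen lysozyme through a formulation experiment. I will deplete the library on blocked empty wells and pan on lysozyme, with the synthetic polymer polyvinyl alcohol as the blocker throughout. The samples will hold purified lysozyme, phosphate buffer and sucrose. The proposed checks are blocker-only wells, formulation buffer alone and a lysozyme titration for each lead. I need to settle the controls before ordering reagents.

Depletion takes out only some of the clones that recognise a blocker, so I ought to think about what mine contains. That matters when the blocker carries a relative of the target. Milk carries α-lactalbumin, and lysozyme binders on an oligomer-prone scaffold, panned in milk, can bind its immobilised, calcium-depleted form about as tightly as lysozyme itself. An albumin control misses this. With milk, I would put purified α-lactalbumin beside lysozyme when testing each lead.

My blocker, though, is polyvinyl alcohol at every stage. It contains no protein, so it brings neither a lysozyme epitope nor a relative into the selection. The samples introduce none either, because their only protein is lysozyme, and I am making no claim about telling related proteins apart. An α-lactalbumin measurement wouldn't change which clone I choose.

Blocker-only wells will pick up clones that stick to the blocked surface, the formulation buffer gives me my sample blank, and the titrations will rank the leads. I'll order the reagents and go ahead with the controls as proposed.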